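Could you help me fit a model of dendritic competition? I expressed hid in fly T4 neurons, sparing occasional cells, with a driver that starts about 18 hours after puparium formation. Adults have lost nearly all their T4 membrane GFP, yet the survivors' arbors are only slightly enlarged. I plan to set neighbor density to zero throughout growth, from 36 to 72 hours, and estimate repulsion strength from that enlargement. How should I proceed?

Measure neighbor loss during growth before fitting anything. Hid removal can take days, leaving perhaps half the membrane signal two days after onset, so assuming zero neighbors could underestimate repulsion.

At 36, 54 and 72 hours, calculate each brain's R = mean GFP / mean neuropil counterstain in matched regions. Loss is 1 − mean R(ablated) / mean R(same-age controls). Repeat with a driver starting near puparium formation, even if adult ablation is identical. Fit arbors from whichever leaves least during growth while preserving the tissue, and allow for residual contact in your model.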